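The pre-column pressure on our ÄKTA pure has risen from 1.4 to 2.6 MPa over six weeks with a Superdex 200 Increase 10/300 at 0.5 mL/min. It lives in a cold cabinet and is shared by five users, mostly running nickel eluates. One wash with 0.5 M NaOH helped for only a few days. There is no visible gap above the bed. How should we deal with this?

The likeliest cause is a clogged top filter, with some fouling of the resin beneath it, from aggregates in the nickel eluates. I'd replace that filter, clean the column and tighten up sample preparation. With no gap, the bed is probably fine.

First, run the same buffer at 0.5 mL/min with a union in place of the column, using the same valve position and tubing. If pressure is well above the few tenths of an MPa expected with the flow restrictor, disconnect components from the outlet backwards to find the blockage. Compare like with like, as cold 20% ethanol or glycerol raises pressure considerably.

If the column is responsible, change the top filter following Cytiva's instructions, without disturbing the bed. Then clean in reverse flow at about 0.2 mL/min with one column volume (24 mL) each of water, 0.5 M NaOH and water, followed by buffer until the pH recovers. If pressure remains high, fill it with 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl, leave it overnight at room temperature, rinse and repeat the NaOH wash. For suspected lipid fouling, try 30% isopropanol at low flow. Keep the pressure alarms set to your column's documented limits throughout.

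Afterwards, inject 100 µL of 2% acetone and compare plate count and symmetry with the specification or an earlier run. Replace the column if pressure or peak shape remains poor after all this.

To stop it recurring, have everyone spin samples at 16,000 g or more for 10 minutes, or filter at 0.22 µm, immediately before injection and after any concentrating. Nickel eluates often precipitate on standing, so run them promptly. Filter buffers, clean every 10 to 20 runs, and consider an inline filter before the column. A shared log of pressure before and after each run will soon show whether one particular prep is responsible.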